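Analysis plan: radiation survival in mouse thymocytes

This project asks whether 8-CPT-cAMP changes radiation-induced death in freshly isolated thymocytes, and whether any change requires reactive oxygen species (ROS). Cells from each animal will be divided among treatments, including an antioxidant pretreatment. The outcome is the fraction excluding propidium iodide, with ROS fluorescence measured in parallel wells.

We will first compare unirradiated cells receiving antioxidant plus agonist against vehicle and each agent separately. Clear excess death will disqualify that antioxidant, with no background correction attempted.

We will start with 100 μM ascorbate. N-acetylcysteine, although tolerated alone, causes extensive apoptosis alongside 8-CPT-cAMP in unirradiated B-cell precursor leukemia cells, seemingly independently of scavenging, and so imitates ROS dependence. Normal blood B cells are spared, so thymocytes need their own check.

Once compatibility and ROS suppression are verified, we will compare 1 − (irradiated viability / matched unirradiated viability) across treatments.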